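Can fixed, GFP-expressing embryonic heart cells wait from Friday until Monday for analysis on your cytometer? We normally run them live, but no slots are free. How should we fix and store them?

Yes, GFP generally survives mild fixation and a weekend in the fridge.

1. Dissociate to single cells as usual and wash in protein-free PBS. If you need to exclude dead cells, use a fixable viability dye now, as DAPI and propidium iodide won't discriminate after fixation.
2. Resuspend well and fix in 2% methanol-free formaldehyde in PBS for 15 minutes at room temperature. Avoid alcohol fixatives, which can destroy the GFP signal.
3. Wash twice and store in PBS with 1% BSA at 4°C in the dark.
4. On Monday, filter through a 40 µm strainer, or 70 µm for larger myocytes.

Fix GFP-negative heart cells alongside for gating, because fixation dims GFP, raises autofluorescence and shifts scatter. If your signal is already faint, permeabilize and stain with a far-red anti-GFP antibody.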